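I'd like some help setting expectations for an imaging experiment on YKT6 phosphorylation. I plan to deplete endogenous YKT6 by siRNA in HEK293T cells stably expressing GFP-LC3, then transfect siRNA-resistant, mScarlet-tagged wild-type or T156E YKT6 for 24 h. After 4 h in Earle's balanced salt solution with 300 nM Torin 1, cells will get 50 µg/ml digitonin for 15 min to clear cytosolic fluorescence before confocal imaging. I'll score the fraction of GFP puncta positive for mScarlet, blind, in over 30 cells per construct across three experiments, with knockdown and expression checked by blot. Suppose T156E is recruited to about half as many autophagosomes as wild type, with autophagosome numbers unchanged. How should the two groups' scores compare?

T156E should score about half as high as wild type. If, for illustration, 60% of GFP puncta are mScarlet-positive with wild type, expect roughly 30% with the mutant.

Your score divides YKT6-positive autophagosomes by all GFP-LC3 puncta, so halving the numerator with an unchanged denominator halves the result. Knockdown limits competition from unlabelled YKT6, and the blots will show whether expression is comparable. You might wonder whether digitonin strips away the signal, but at this dose it mainly opens the cholesterol-rich plasma membrane. Soluble protein escapes, while lipidated LC3 and membrane-anchored YKT6 should largely stay put in both groups. Use one positivity threshold throughout, and compare the means from your three experiments.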